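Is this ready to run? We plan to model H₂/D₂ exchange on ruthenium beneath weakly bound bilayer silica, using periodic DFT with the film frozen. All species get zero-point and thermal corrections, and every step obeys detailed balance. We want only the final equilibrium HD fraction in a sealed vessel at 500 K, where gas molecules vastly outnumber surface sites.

With isotopes, one first asks about zero-point energy, which you have included.

You are also immobilizing a cover that might really move. That can distort barriers, probably by changing the space available to transition states. In hydrogen oxidation under this film, lateral constraints alone can shift one by about 0.7 eV. A rate prediction would therefore call for two series, one fully relaxed and one free only in height.

For that to affect an answer, though, the answer must depend on barriers or adsorbed states. Your equilibrium fraction depends only on the starting mixture and the free energies of gaseous H₂, D₂ and HD. Surface energies cancel around the cycle, and the surface holds a negligible share of the atoms. The film may change how long equilibration takes, but cannot change where it ends. Keep it frozen and run to equilibrium as planned.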